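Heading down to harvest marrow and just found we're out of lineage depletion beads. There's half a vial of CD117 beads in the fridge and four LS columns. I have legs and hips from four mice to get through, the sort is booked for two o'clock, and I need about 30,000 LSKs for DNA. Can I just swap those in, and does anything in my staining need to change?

Yes, CD117 enrichment works well for LSKs, and four mice should comfortably give you 30,000. Just remember that you now keep the bound fraction.

1. Harvest into cold PBS with 0.5% BSA and 2 mM EDTA, filter and count. Expect roughly 300 million cells, and save a little for controls.
2. Add beads for 15 minutes in the fridge. The standard ratio is 20 µL beads plus 80 µL buffer per 10 million cells, but half as much bead generally works if you're short.
3. Wash, refilter and split across two prerinsed LS columns. Wash each three times with 3 mL, then plunge with 5 mL off the magnet.
4. Stain for lineage, Sca-1 and c-Kit for 30 minutes on ice, wash and add viability dye.

Keep the full lineage cocktail, since some lineage-positive cells will come through. For c-Kit, use clone 2B8 in a bright color such as APC. It works after the beads, though you should set the gate on the enriched sample in case it looks dimmer. If your lineage cocktail is biotinylated, allow another 20 minutes for streptavidin.

Budget about three hours including harvest, and keep the flow-through on ice until you've seen your LSKs. If enrichment fails, you can stain and sort that, just more slowly. Collect into low-bind tubes, since the pellet will be nearly invisible.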